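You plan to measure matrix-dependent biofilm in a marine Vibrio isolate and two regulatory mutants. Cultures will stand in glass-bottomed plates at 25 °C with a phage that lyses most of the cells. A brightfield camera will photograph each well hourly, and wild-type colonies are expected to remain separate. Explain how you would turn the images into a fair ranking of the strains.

Model answer: The images record silhouettes in a mixture of living cells and released cell contents, whereas the question concerns what the objects are made of. Whenever outlines stand in for composition, unrelated objects can be counted too. In pollen scoring, for example, stained blobs, probably expelled cytoplasm, pass as viable grains and flatter particular genotypes.

Here the likely impostors are cell clumps formed without matrix. In V. cholerae, phage lysis can leave large ones in matrix-deficient strains but not in wild type. Whether this isolate behaves likewise is unknown, but if it does, its weakest matrix producers could rank far too high.

I would settle this by growing a strain deleted for essential matrix synthesis genes, with and without phage, through the entire experiment. Redundant matrices may require several deletions, and the regulatory mutants cannot substitute. Whatever this control forms must be excluded from the biofilm score.

If its clumps exceed mature wild-type colonies in size, I would fix one maximum area between them and sum inverted intensity within the retained objects. Fresh phage-treated control wells should then score near zero, while merged wild-type colonies survive. If size cannot separate them, I would rank the strains by matrix labeling.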